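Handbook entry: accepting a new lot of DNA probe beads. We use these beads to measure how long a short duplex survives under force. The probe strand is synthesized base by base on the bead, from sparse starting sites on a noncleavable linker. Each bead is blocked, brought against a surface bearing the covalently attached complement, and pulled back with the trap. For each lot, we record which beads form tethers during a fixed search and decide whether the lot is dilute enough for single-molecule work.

When beads are loaded by incubation with a protein, some can bind only once, probably because force strips off an adsorbed molecule. Those preparations need ligand-free mock beads and a repeat-binding requirement. Our probes are grown from the support, and free probe is never incubated with the blocking layer, so that source of loose molecules is absent. Score these lots in the normal way.

1. Test probe-free beads alongside the lot, because ordinary surface sticking can still resemble a tether.

2. Search long enough that extra time finds no more binders, because a short search underestimates occupancy.

3. Count every bead that forms a specific tether as active, even if it does so once. Its probe is anchored by the synthesis itself.

4. Divide active beads by beads tested to obtain f, and accept lots near or below 0.1. With λ = −ln(1 − f), the expected share with several probes is 1 − λexp(−λ)/f, or about 5% at that limit.

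5. Use lifetimes from beads with only single-step ruptures, because several steps suggest that duplexes shared the load.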